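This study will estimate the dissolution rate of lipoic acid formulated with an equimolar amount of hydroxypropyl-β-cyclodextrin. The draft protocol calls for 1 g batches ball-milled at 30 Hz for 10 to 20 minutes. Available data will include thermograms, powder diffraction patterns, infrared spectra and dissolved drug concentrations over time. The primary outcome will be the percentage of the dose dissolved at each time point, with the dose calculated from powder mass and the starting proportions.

We will prepare the complex by spray-drying instead and measure its drug content before any dissolution run. The drafted milling conditions can yield powder lacking roughly a third of its lipoic acid, despite thermal, diffraction and infrared results typical of successful complexation. Complete release could then be misread as incomplete dissolution. Spray-drying keeps virtually all the drug. Several portions per batch will be dissolved in 1:1 methanol and water and quantified by HPLC on a C8 column at 215 nm. The dose used in every percentage will be powder mass multiplied by the measured drug fraction.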